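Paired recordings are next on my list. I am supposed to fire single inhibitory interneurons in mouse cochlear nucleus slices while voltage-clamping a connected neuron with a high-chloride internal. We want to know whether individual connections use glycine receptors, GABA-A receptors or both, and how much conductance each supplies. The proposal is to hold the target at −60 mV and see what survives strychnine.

If nothing survives, I'll be tempted to call the connection purely glycinergic. Yet a GABA-A current at its reversal also gives a flat trace. For light-evoked input in this nucleus, that reversal can be 10–15 mV more negative than glycine's and well below the Nernst estimate. Reports vary by laboratory, so I have to establish what happens in my pairs.

I'll begin with about five mixed connections per target type, triggering spikes while the target visits −107 to +13 mV in shuffled 10 mV increments. I'll rerun the series under 2 µM strychnine and finish with 10 µM gabazine to confirm the remainder's identity. After correcting voltages, I'll plot that remainder and the subtracted glycine current. Subtraction needs a stable connection, so untreated pairs held equally long will tell me about drift.

If both zero crossings are clear and agree, I can hold far from that value. If they split beyond drift and error, I'll use each curve's slope, though that isn't a proven gain in accuracy. For pairs too fragile for a full series, I'll take an approximate ratio at +42 mV, far from both reversals.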